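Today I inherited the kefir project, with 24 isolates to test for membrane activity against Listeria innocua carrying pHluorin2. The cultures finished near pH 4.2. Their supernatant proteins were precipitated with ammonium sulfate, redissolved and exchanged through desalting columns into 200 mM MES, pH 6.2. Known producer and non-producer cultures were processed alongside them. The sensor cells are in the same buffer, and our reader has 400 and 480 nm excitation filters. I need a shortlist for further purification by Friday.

Most people would mix the preparations with cells and take the two-wavelength ratio, and here I think that is right.

The ratio can fail when acidic, lactate-rich supernatant goes straight into the wells. Even strong MES may not prevent both excitation peaks from disappearing, which allows false hits and false negatives. Such samples need neutralizing and a 440 nm reading to verify the trough. My cultures did end at pH 4.2, but precipitation and desalting left the acid and lactate behind. What I am adding is protein in assay buffer, so I have no pH to adjust and can use our usual filters.

1. I will combine each preparation with an equal volume of sensor suspension and incubate for 30 minutes.
2. On the same plate, I will run buffer as the intact control, 10 µg/mL nisin as the fully permeabilized control, and the processed producer and non-producer samples.
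3. I will collect emission at 520 nm after excitation at 400 and 480 nm, then calculate R = F400/F480. Damaged cells equilibrate with the mildly acidic buffer, so their ratio falls.
4. I will convert each value using percent intact = 100 × (R − Rnisin)/(Rbuffer − Rnisin), and shortlist anything at 50% or less.
5. I will then add an equal volume of rich broth and follow absorbance at 600 nm for four hours alongside untreated and antibiotic controls. Poor growth with a normal ratio would suggest an inhibitor that spares the membrane.
6. I will confirm the shortlisted isolates using fresh preparations in the same buffer.

In Friday's report, I will describe negatives as showing no membrane activity against this sensor at the dose tested. Those isolates might behave differently under other growth conditions, or make something that our preparation does not recover.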